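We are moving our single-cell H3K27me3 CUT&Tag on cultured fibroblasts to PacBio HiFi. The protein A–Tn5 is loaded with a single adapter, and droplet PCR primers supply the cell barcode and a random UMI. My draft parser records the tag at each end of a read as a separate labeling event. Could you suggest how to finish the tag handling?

Change the parser to expect one tag written twice. Your adapter design gives each strand complementary ends, which probably form a brief hairpin so that the strand copies its own barcode and UMI. Antibody targeting and HiFi sequencing should not alter this.

Reverse-complement one tag, reconcile the cell barcodes, and compare the UMIs using an edit-distance cutoff that few pairs shuffled within cells pass. Keep matches as normal reads and build a consensus tag. Keep differing UMIs without merging them. Roughly four in five pairs may match, but measure this, since evidence across platforms is thin.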